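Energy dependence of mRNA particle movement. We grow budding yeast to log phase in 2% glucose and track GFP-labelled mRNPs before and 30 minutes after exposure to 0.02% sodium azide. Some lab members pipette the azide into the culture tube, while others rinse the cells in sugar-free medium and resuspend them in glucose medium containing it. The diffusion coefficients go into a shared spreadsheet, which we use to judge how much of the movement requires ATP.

1. Record how azide was delivered, and never pool the two routes. Direct addition slows mRNPs roughly twice as much as the same dose after washing.
2. Fix one route. To approximate starvation's ATP drop, wash five times without sugar, then resuspend in 2% glucose with 0.02% azide.
3. Measure ATP by luciferase and cytosolic pH by calibrated pHluorin. Direct addition acidifies cells more, which may explain the gap, so slowing alone cannot establish ATP dependence.
4. Run both routes side by side before switching, because the gap's size rests on limited evidence.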